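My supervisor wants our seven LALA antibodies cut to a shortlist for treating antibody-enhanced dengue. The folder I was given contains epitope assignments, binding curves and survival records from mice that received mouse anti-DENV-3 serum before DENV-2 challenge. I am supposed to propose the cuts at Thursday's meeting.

Before cutting anything, I must get survival data with human immune serum as the enhancer, preferably from at least two donors. Candidates apparently have to compete with the serum's antibodies, and repertoires differ between species, so our failures might protect against human serum.

I'll also measure how well each candidate suppresses enhancement by those same sera in K562 cells. Between epitope classes, that is a better guide than avidity or neutralization. Since little evidence supports this yet, I'll compare suppression with survival donor by donor and let survival decide.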